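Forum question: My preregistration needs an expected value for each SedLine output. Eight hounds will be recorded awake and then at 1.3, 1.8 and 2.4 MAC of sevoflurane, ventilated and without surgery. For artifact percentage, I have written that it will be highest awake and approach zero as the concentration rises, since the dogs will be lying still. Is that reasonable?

Best answer: A nearly flat EEG can itself be scored as artifact by SedLine, even in a motionless dog. You therefore need to forecast movement and suppression separately at each step.

Expect moderate artifact awake and almost none while the anesthetic EEG stays continuous, as is likely at 1.3 MAC. At 2.4 MAC, heavy suppression is likely, and average artifact could climb well above baseline, perhaps to around half, with large differences between dogs. Your middle step could go either way.

This forecast has little evidence behind it, so run a pilot to see where suppression starts and whether it gets flagged. Do not reuse it for isoflurane or propofol. For unknown reasons, their average artifact at peak suppression can stay below the awake level, so a small reading never excludes deep suppression.

Also preregister that you will examine raw EEG, suppression ratio and muscle activity before judging depth or dropping data. A flat trace with relaxed muscles and acceptable impedance should stay in, and should prompt a check of dose and blood pressure.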